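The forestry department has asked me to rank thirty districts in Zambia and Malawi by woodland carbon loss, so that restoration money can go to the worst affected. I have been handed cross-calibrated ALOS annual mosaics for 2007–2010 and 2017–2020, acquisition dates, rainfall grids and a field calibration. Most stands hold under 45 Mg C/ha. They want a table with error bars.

These districts are about as wide as a satellite path, so one wet early acquisition could push a district up my ranking. Half a decibel over ten years looks like roughly 1.2% annually, while real net change may be a few tenths of a percent.

I could regress on rainfall, but stripes can survive that, probably partly because the provider has already adjusted the mosaics. A plain mean would only dilute them. I need to find the bad acquisitions from the changes themselves.

1. I will aggregate to one hectare and calculate 100 × (late − early) / (early × years elapsed), in linear power, for all 16 pairs.

2. Inside a window 240 km across track by 90 km along track, I will split each map by days between acquisitions, isolating the path combinations.

3. Each segment gets three statistics: its first and third quartiles of change, and the fraction of wooded pixels (over 10 Mg C/ha) exceeding the median change across all pairs. I flag it if any lies outside the 10th–90th percentiles for all segments and pairs in that window.

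4. I will slide the window by a third of its width or height, repeat, and mask an area from a pair when more than half its windows flag it.

5. At full resolution, I will average each period's backscatter and dates, weighting every year by its surviving pairs. This is where troublesome years lose their influence.

6. I will convert to carbon, subtract, divide by each pixel's interval and total by district. For error bars, I will model weighted standard error against backscatter at stable sites and propagate it with calibration error.

Before sending anything, I want faded path edges, quiet stable sites and intact known clearings. A widely striped year may need dropping. The advantage over moisture correction is unquantified, so I will compare both at stable sites and see whether other windows and percentiles reorder the districts. My covering note must say that period-wide bias and brief disturbances can go unseen, and that the signal saturates around 50–75 Mg C/ha.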